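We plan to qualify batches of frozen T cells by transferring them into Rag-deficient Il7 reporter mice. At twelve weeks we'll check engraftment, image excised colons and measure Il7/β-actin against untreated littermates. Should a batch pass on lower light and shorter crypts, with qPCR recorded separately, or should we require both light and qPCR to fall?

Fur and overlying tissue are the usual worry in imaging, but excising the colons removes them. I'd look instead at your asking an absolute signal to agree with a normalised one. A reference that responds to treatment can erase a change or invert it. Prolonged treatment with some AKT inhibitors, for instance, lowers total AKT protein, so blot criteria that assume it stays constant reject successful treatments.

Your moving reference is actin RNA, much of which comes from the epithelium that makes Il7. Working T cells reverse that tissue's overgrowth, removing target and reference together. The second rule could therefore discard good batches.

Take the first. T cells can dim the gut through epithelial loss while raising Il7/β-actin, apparently because their consumption of IL-7 eases receptor-dependent repression of the gene. Results vary between labs, so check with a known good batch before fixing limits. Measure light, crypt height, epithelial cells per crypt and qPCR in the same animals. Set your thresholds from the light and histology, and neither require a rise in Il7/β-actin nor fail a batch for one.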